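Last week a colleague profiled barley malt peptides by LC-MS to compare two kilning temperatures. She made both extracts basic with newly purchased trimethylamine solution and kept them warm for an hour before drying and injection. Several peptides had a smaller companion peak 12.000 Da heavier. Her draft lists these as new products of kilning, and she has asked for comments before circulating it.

The assignment is premature because her base could have made these peaks. Even new or distilled trialkylamines can carry aldehydes that condense with peptide N-termini. Formaldehyde in trimethylamine adds exactly the 12.000 Da she sees, while triethylamine and tripropylamine give +26 and +40 Da. She should mix n-propylamine into the base at 7–9 mol% of the trimethylamine, wait 20 minutes at room temperature, and then add fresh extract. She should run untreated-base and base-free samples alongside it. Peaks found only with untreated base come from the reagent and should not be credited to kilning.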